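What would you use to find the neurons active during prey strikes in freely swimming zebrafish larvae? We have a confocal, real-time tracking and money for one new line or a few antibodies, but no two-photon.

I'd buy a pan-neuronal CaMPARI2 line, such as elavl3:CaMPARI2, and use your tracker to trigger 405 nm light after each strike. Neurons with high calcium during the flashes turn lastingly red, so you can accumulate signal over many strikes and read it out on the confocal.

1. Use larvae at 6 to 7 days, ideally in a nacre background. Give them prior experience with paramecia, then withhold food for several hours.
2. Track under infrared in a small, shallow arena. Eye convergence marks hunting onset, so combine it with prey distance and the final lunge to identify strikes.
3. Start with flashes of 0.5 to 1 second at a few hundred mW/cm², aiming for 30 to 60 seconds in total, or about 100 flashes of 250 ms if you can reach 1 W/cm². Try starting them 500 to 750 ms after the strike, because convertibility can peak well after firing. That delay may not hold for every preparation or behaviour, so pilot 0, 250, 500, 750 and 1,000 ms, looking for consistent pretectal and tectal labelling. Check that the fish keep hunting.
4. Anaesthetise, mount and image green and red sequentially within an hour or two. Register the green channel to Z-Brain or mapzebrain and compare red/green ratios.
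5. Begin with 10 to 15 fish per group. Replay each hunter's flashes to a sibling with prey, so the light is identical but unrelated to its strikes, and include no-prey and no-light controls.

Calcium is slow enough that pursuit and swallowing will also contribute. Triggering on aborted hunts in another group helps identify what is specific to the strike.

If violet light disrupts hunting, or you can't wait about three months to raise the line, use pERK and total ERK antibodies for MAP-mapping. Let larvae hunt for 15 minutes and fix immediately. It is cheap and works in your existing fish, but reports the whole hunting episode. GCaMP in head-fixed larvae is better for resolving timing once you have candidate regions, although the behaviour is less natural.

Before ordering anything, try the triggered flashes on wild types. An afternoon will tell you whether they tolerate the light and strike often enough.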